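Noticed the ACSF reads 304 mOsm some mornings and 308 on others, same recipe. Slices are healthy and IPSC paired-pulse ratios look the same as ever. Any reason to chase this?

No, there's nothing to chase. A 4 mOsm spread is just over 1%, which is ordinary variation from making up the solution and reading the osmometer. Both values are normal for ACSF, and your healthy slices and steady paired-pulse ratios agree.

Keep noting the morning reading and carry on recording. If a batch ever lands more than about 10 mOsm from your usual value, check the osmometer against a 290 standard, and remake the ACSF if the standard reads correctly.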